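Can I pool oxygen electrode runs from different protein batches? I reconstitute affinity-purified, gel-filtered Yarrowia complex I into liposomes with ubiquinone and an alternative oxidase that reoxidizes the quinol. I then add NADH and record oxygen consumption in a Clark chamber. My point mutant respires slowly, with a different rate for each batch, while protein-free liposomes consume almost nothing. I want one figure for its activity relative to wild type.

Do not pool them yet. The electrode reports quinol oxidation regardless of which enzyme made the quinol. Yarrowia has a second NADH:quinone oxidoreductase, NDH2, that can pass through both purification steps in varying amounts. It could explain all of your mutant's respiration, and protein-free liposomes cannot reveal it.

Drive the reaction with 200 µM deamino-NADH, which complex I accepts and NDH2 essentially does not. Run every batch, including wild type, with and without 1 µM piericidin A, and repeat with NADH for diagnosis. Oxygen uptake that survives piericidin only with NADH implicates NDH2. An extra SDS-PAGE band near 60 kDa supports this, and mass spectrometry can identify it.

Use inhibited wild type with deamino-NADH to establish your chamber's baseline. If the mutant matches it and is unaffected by piericidin, report no detectable activity, without dividing by the amount of complex incorporated. If it is clearly higher, calculate your percentage from the deamino-NADH runs. Avoid simply subtracting the mutant's own inhibited rate, since a truly resistant mutant would then look inactive.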